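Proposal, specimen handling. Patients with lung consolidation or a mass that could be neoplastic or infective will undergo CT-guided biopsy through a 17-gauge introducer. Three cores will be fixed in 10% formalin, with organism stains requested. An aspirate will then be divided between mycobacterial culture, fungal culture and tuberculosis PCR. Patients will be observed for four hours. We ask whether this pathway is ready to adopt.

Review. I recommend one amendment. The pathway assigns each specimen to the question it answers best, which quietly assumes that a second-best specimen has nothing to add. That holds only if its successes all fall among those of the best one. Where the two miss different cases, using one alone gives up diagnoses already in hand.

Cores do outperform aspirates for lung cancer, but their misses overlap only partly, and why is not known. This pathway will therefore undercall malignancy. Some affected patients will have adequate-looking cores reported as benign, so selecting only poor cores for extra work would not solve the problem. Expect to miss roughly one cancer in eight, perhaps twice as many as necessary. The supporting evidence is retrospective and mostly concerns solid lesions.

Please send part of every aspirate in formalin for a paraffin cell block. Draw it with a 10 mL syringe attached to the introducer just before withdrawal, and attempt this even after failed coring if the patient is stable. Remove the sterile microbiology portions first. No best split is established, so agree on minimum volumes with both laboratories. The protocol should state that malignancy in either specimen is a positive result, and that suspicious lesions need further investigation despite negative pathology.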